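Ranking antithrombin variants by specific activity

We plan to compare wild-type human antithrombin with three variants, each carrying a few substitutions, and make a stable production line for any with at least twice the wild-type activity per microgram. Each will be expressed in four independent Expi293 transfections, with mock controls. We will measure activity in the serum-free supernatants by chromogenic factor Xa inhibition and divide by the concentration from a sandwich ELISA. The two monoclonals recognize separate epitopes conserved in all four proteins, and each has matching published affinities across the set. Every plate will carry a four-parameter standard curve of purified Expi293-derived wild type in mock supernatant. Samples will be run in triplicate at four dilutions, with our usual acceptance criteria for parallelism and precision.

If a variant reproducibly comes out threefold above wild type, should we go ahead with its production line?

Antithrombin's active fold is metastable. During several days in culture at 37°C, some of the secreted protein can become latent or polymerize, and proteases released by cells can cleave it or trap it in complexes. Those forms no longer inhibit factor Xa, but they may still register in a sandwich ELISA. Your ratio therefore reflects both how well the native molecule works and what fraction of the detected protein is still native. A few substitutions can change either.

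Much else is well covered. Serum-free medium removes bovine antithrombin, mocks reveal background inhibition, and four transfections guard against a lucky preparation. But what shows that the wild-type curve gives the right concentration for a variant? Matching affinities tell us how each antibody binds by itself, whereas your signal depends on the second binding after the first has captured the protein. In such a flexible fold, substitutions could change the shape or orientation of the captured molecule and partly hide an unchanged epitope.

If the ELISA consequently reported a third of the variant present, ordinary activity would appear tripled. The same factor could apply at every dilution and in every transfection, leaving parallelism and precision intact. I can't say that this will happen, but nothing in the design excludes it.

I would not start the line yet. Purify the variant and wild type from transient cultures, taking the native heparin fraction so that inactive forms don't confuse the comparison. Repeat the Xa assay using concentrations from absorbance at 280 nm, which needs no antibody, and proceed if the advantage remains at least twofold.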